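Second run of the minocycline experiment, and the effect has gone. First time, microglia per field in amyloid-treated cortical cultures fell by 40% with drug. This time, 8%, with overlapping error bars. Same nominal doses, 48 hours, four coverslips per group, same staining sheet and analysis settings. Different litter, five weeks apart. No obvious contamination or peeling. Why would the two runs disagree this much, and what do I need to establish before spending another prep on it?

My best bet is variation between preps, with the first run possibly overstating the effect. Four coverslips from one litter are technical replicates, so you have one experiment showing 40% and one showing 8%, and neither settles it. First establish whether amyloid raised microglial numbers above vehicle in both runs. If it didn't the second time, minocycline may have had little to suppress.

- The cultures may have started differently. Microglial abundance and proliferation vary with litter, density, age and serum lot. Compare absolute control counts between runs, and match culture age and serum next time.
- The amyloid may have differed, since aggregation depends on lot, solvent, time and temperature. Suspect this if baselines match but the amyloid response shrank. Use single-use aliquots from one lot and a fixed preparation protocol.
- The minocycline may have degraded, particularly if you reused a five-week-old solution. This fits best if amyloid worked equally well both times. Make it fresh and protect it from light.
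- The same analysis settings may have treated the two stains differently. Minocycline can reduce activation markers such as CD68, and even Iba1, so dimmer cells could have been scored as missing in run one. Recount a few coded fields per group by hand against DAPI. If you used isolectin IB4 on mixed rat cultures, check with Iba1 or CD11b, since ramified cells can be too faint to count even by eye, making a shape change look like cell loss.

Before using more cells, plot every coverslip's raw count from both runs to see whether one outlier drives the 40%. Check total nuclei as well, since a general fall would suggest toxicity.

If nothing explains it, run vehicle, minocycline alone, amyloid alone and both together, with fresh drug and ten or more preset fields per coverslip. Fix a spare coverslip at treatment time for a baseline, and decide beforehand what amyloid response makes a run interpretable. Plan on at least three independent preps, analyzed with prep as the replicate, and report these two as well. If amyloid responds reliably and the drug effect stays near 8%, accept that it's small under these conditions.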